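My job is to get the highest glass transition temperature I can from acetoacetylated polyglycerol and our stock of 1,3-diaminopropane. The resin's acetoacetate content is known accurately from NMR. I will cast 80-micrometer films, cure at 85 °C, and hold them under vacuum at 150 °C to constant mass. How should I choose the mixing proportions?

Most people would worry about leftover liquid softening the films, but hot vacuum on layers this thin should deal with that.

That makes it tempting to add plenty for completeness, without testing less. Yet useful output often crests at moderate input, as competing processes take over. Gourd seeds bathed in bacteria carrying a silencing vector respond best to a fairly thin suspension, possibly because crowding stresses them. My equivalent is diamine feed, and being lavish would cost me Tg.

The likely culprit is specific: one-ended diaminopropane closes on its own enamine, giving a six-membered aminal that outlasts stripping and makes no crosslink. I'll start at 0.6 mol of diamine per mole of acetoacetate, meaning 1.2 amines, and bracket that with 1.0, 1.5, 2.0 and 2.5 amines. I'll choose by Tg and rubbery modulus, since nitrogen content could look ideal in an inferior film.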